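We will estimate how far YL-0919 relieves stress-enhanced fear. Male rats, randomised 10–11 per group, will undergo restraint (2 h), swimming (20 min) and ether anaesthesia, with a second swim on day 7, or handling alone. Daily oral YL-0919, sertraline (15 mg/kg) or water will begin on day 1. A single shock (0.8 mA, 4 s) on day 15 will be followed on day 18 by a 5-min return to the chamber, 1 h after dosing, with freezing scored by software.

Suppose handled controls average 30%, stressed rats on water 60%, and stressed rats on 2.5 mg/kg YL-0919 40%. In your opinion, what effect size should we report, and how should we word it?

If this result later proved misleading despite well-behaved controls, where would I look? My first thought is that the software measures immobility, and the rats are tested an hour after dosing. A stimulant effect could pass for reduced fear, and sertraline wouldn't expose it. But the drug would have to replace a full minute of freezing with movement in a five-minute test. That is substantial, and I see little reason to expect it from a low, repeated dose of a serotonergic antidepressant candidate. Stress-related inactivity could inflate the 60%, but eleven days after the last swim it is unlikely to explain a doubling. Pre-shock activity recordings would help check both.

I also notice that dosing spans stress consolidation, conditioning and recall. That leaves the size of the difference intact, but I couldn't distinguish prevention from relief of established fear.

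I would report the 20-percentage-point reduction, with its confidence interval from the individual data: "YL-0919 (2.5 mg/kg daily from day 1) reduced contextual freezing in stressed rats from 60% to 40%, compared with 30% in handled controls." I would add that this is about two-thirds of the stress-associated increase, a less precise figure because it is a ratio of differences, and interpret it as attenuation of stress-enhanced fear.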